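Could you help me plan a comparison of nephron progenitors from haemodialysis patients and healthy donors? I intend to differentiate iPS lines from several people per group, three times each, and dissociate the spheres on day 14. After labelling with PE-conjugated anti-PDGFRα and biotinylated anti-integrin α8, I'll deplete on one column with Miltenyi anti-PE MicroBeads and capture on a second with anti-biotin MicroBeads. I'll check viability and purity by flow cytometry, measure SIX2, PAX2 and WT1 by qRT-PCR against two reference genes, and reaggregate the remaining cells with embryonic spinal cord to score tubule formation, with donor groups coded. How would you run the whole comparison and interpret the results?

The sort aims to collect integrin α8-positive, PDGFRα-negative cells, so the first consideration is whether the two magnetic steps interfere. Any cell carrying anti-PE beads that escapes the first column could be retained on the second. However, depletion comes first, the wanted cells pass through without beads, and the two bead types recognize different labels. With a proper depletion column, carryover should be small, and it will show as PE-positive cells in the purity check.

A second consideration is that sorting can conceal a difference in differentiation efficiency. A line making half as many progenitors could give an equally good purified fraction. This limits what the sorted cells alone can show, but is handled by recording the frequency and yield of progenitors before separation.

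The plan is sound. Differentiate patient and healthy lines together at comparable passages, dissociate gently on day 14, filter out clumps, and retain an unsorted sample. Label cold with both antibodies, add anti-PE beads, and deplete on an LD column. Only then add anti-biotin beads to the flow-through and capture on an MS or LS column. Measure viability and both markers in each fraction, using a fluorescent biotin-detection reagent compatible with the beads. Take RNA immediately, and reaggregate equal numbers of viable cells overnight, with the same ROCK inhibitor treatment throughout. Culture with spinal cord shared across groups for about nine days, then score tubules and confirm them by epithelial and segment staining.

Average the three differentiations within each donor, and compare yield, expression and tubule formation separately. The likeliest result is enrichment of SIX2, PAX2 and WT1 and tubule formation in both groups, with appreciable variation between lines, since reprogramming erases much of the acquired disease state. That would support comparable progenitor competence, although subtle differences could be missed. Lower yield with normal tubules would indicate less efficient induction. Consistently poorer tubules at matched purity and viability would suggest an intrinsic defect, to be examined against each patient's underlying diagnosis.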